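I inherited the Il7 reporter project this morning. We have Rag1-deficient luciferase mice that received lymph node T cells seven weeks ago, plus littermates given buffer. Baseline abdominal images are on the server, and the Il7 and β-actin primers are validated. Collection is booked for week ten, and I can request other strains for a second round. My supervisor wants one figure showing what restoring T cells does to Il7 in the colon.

My first instinct is to use qPCR to confirm the images, but what does each measure? Light is roughly proportional to producer number times promoter activity per producer. The qPCR value is roughly producer fraction times transcripts per producer, divided by average β-actin transcripts per cell. Epithelium supplies much of the colon's RNA, so losing some barely moves that ratio. I could get less light and more normalized Il7, with both correct.

First, I need cell numbers. Unconsumed IL-7 makes the epithelium hyperplastic, and T cells undo that by about eight to twelve weeks. I'll score crypt height, producers per crypt and the Ki67-positive fraction, expecting clearly dimmer colons.

Second, I need a separate prediction for expression. IL-7 receptor signaling appears to hold Il7 down. Once T cells consume the surplus, Il7/β-actin should rise modestly.

Third, I'll request Rag-deficient hosts that also lack the receptor. They should have no hyperplasia, begin with higher Il7 mRNA and be unaffected by transfer. My ordinary recipients should move toward them.

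Fourth, could activation explain it instead? Rag-deficient mice carrying only naive T cells of irrelevant specificity should resemble my recipients if consumption is enough. Receptor-deficient donor cells should leave the hyperplasia alone, although that means little unless I confirm engraftment.

Fifth, I'll image the excised colons at collection and divide the fold change in light by the fold change in producers. The answer should agree in direction with qPCR.

The imaging evidence is thin and other groups' results are mixed, so I must check the directions and sizes here. Colitis, or selective loss of a small producer population, could break the prediction. Small intestine and germ-free or antibiotic-treated mice should respond less.

My figure will show light, cell number and mRNA side by side. Claiming increased transcription would take nascent RNA from sorted producers, and none of these panels measures available protein.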